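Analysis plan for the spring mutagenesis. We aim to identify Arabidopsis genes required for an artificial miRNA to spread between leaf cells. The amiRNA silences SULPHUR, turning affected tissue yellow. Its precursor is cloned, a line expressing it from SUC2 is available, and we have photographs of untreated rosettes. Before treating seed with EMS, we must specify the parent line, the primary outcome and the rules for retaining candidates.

The parent will be a new, single-locus ATML1:amiR-SUL line that is clearly bleached but fertile. Epidermal expression makes bleaching depend on passage through secondary plasmodesmata into mesophyll. The available SUC2 line could hide defects in those channels, because primary plasmodesmata and phloem delivery help sustain its halos. Before mutagenesis, we will verify that mesophyll P19 reduces bleaching and binding-defective P19 does not.

The primary outcome will be chlorotic area divided by total rosette area, relative to the parent. We will select M2 plants with partial regreening across the blade, as complete suppression is unlikely.

No candidate will be excluded for low amiRNA abundance alone. We will calculate its mesophyll/epidermis amiRNA ratio and retain it if this falls below the parent's. A hemizygous reporter will show the effect of simply lowering dose.

Confirmation will require unchanged AGO1 loading, ideally with epidermal SUL mRNA at parental levels and whole-leaf levels raised. Carboxyfluorescein movement across the leaf will test general connectivity. We set no expected yield, because this design has no established hit rate.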